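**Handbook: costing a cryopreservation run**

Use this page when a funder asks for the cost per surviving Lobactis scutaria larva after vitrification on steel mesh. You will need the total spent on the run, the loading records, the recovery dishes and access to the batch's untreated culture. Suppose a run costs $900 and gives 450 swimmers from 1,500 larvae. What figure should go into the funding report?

1. Count only normally shaped, directional swimmers at 24 hours, to exclude obvious debris.
2. Photograph them and untreated, same-age batchmates against a scale, because normal-looking swimmers typically retain only a third to a half of their volume.
3. Compare volumes using V = (4/3)πb²c, where b and c are the fitted ellipse's major and minor half-axes, since length understates the loss.
4. Avoid equating small swimmers with survivors. They are probably fragments, which would make each survivor seem too cheap.
5. Quote $2 per swimmer, with 0.3 swimmers recovered per larva loaded and their relative volume.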